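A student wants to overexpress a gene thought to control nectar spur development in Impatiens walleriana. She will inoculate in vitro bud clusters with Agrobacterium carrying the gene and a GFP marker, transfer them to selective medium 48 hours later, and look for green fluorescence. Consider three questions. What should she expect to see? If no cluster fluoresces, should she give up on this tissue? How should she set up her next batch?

1. She should expect no fluorescence. One or two days of co-culture produces no GFP expression in these bud clusters, although the reason they need longer is unknown.

2. She should not, since her timing would make a usable method appear useless. The same tissue expresses GFP in about three explants out of ten when left with the bacteria for six or seven days.

3. She should rest the inoculated clusters on barely damp filter paper in darkness at 24°C, watch that they neither dry out nor become overgrown, and allow six full days before selecting.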